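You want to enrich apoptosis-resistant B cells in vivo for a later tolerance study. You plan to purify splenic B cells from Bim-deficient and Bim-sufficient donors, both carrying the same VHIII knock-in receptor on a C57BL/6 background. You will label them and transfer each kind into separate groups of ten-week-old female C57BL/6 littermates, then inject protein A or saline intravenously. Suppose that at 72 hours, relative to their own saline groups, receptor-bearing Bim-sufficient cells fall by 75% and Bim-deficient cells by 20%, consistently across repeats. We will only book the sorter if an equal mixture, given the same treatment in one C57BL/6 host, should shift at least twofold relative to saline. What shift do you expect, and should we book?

Start with what survives. Protein A leaves 25% of the receptor-bearing Bim-sufficient cells and 80% of the Bim-deficient cells. If each behaves the same way in company, their ratio shifts by 0.80 divided by 0.25, or 3.2-fold. The question is whether sharing a host changes those fractions.

Consider the number of cells transferred. A very large graft might soak up protein A and weaken deletion, while a tiny one would give noisy counts. An ordinary graft is small beside the host's own B cells and antibody, which should account for most protein A binding. Because the separate transfers used the same kind of host, mixing should barely alter the effective dose.

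Competition for survival factors is similar. Both populations already faced a full host B cell compartment, and both were already surrounded by host cells responding to protein A. Bim acts within the cell, so its absence should not protect a neighbour. Any advantage in ordinary survival or engraftment appears in the saline group too and divides out.

Timing could matter more. Very early, deletion would hardly have begun, and much later, the deficient cells might catch up if their death is merely delayed. But we are keeping the 72 hours at which the gap is reproducible. That interval and the shared background also make rejection unlikely. Receptor downregulation can mimic loss, though it would not readily explain such a large dependence on Bim.

There is also room for error. To drag the shift down to twofold, sufficient-cell survival would have to rise from 25% to 40%, or deficient-cell survival fall from 80% to 50%. Nothing about mixing suggests a change that large.

Book the sorter. I expect about a threefold shift towards Bim-deficient cells relative to saline, giving roughly 76 to 24 if the saline mixture stays even. Keep the total graft at its previous size, and identify the two donors with distinguishable labels that do not depend on surface receptor. This remains a forecast, but I am quite confident that it will clear your threshold.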